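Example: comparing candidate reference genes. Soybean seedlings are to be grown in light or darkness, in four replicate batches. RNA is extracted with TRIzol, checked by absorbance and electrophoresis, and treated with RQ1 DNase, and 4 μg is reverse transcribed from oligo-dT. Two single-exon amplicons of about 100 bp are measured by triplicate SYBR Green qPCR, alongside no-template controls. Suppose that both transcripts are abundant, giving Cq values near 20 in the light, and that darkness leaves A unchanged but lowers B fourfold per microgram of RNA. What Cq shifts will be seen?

I start from the fact that TRIzol and absorbance checks work most simply on animal cells, which have little polysaccharide or phenolic material and fairly constant RNA composition. Soybean seedlings can carry both contaminants, and green and etiolated tissue could carry different amounts. To fake even a one-cycle shift, that carryover would have to halve the cDNA yield in one condition. Young seedlings generally extract well, the absorbance and gel checks would reveal gross contamination or degradation, and the cDNA is diluted into the PCR, so I expect much less than that.

RNA composition does differ, since light-grown tissue contains more chloroplast rRNA, which counts toward the 4 μg without being efficiently primed by oligo-dT. That would matter if I wanted copies per cell. Here, however, both changes are defined per microgram of RNA, which is exactly what I am loading, so any such effect is already included.

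The single-exon amplicons also make me consider genomic DNA, which would give the same products and would not show in no-template controls. It could compress B's shift by adding a constant background. But B in darkness should appear near Cq 22, so the DNA would need to amplify at about Cq 25 or earlier to matter appreciably. After DNase treatment, I would roughly expect Cq 30 or later, contributing under half a percent of the signal. A no-RT well would confirm that cheaply.

I therefore expect A to stay near Cq 20, with a shift of about zero, and B to rise by about two cycles, to near 22 in darkness. At 90% amplification efficiency, B's shift would be about 2.2 cycles. The B-minus-A difference grows by about two cycles, and A is the suitable reference for this comparison.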